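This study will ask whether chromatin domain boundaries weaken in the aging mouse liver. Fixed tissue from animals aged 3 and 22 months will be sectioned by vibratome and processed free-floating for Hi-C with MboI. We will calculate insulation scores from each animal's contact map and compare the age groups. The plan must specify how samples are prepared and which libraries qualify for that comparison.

A quick comparison using convenient 50 µm sections could mistake poorly digested chromatin for poorly defined domains. MboI digestion of such liver sections is inadequate above about 10 µm, although the mechanism has not been established. A micrococcal nuclease check would miss the problem because that enzyme still digests well at 50 µm.

Both age groups will therefore be fixed in 1% paraformaldehyde at 17°C for 4 h, quenched with glycine and cut at 8–10 µm. Lysed sections will receive a full hour of 1.2% SDS at 65°C, followed by Triton X-100 and overnight digestion at 37°C.

The primary quality check will be a gel comparing each animal's de-crosslinked MboI digest with its undigested DNA. After 2 h of biotin fill-in at 37°C and 8 h of ligation at 25°C, we will look for a sharp high-molecular-weight band. For whole liver sections, we expect valid pairs to approach nine-tenths of deduplicated pairs.

Only libraries from 8–10 µm sections with good MboI digestion and ligation will enter the insulation analysis.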